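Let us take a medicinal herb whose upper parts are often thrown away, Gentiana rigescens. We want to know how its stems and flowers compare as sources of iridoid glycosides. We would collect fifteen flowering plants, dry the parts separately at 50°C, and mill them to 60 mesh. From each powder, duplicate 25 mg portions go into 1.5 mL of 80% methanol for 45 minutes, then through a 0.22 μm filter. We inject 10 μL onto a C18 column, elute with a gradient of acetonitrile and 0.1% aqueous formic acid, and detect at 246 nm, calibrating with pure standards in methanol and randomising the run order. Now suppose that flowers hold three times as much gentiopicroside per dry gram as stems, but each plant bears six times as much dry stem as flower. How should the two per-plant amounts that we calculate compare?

The amount per plant is content multiplied by dry mass, so your figures will follow the true amounts provided the assay responds about equally to gentiopicroside in both tissues.

One way that could fail is unequal recovery, since standards in methanol never go through extraction or filtration, and fibrous stem might release its contents more slowly than flower. A loss shared by both tissues cancels in the ratio, however, and stem recovery would have to fall to half that of flowers to erase the expected difference. Gentiopicroside dissolves readily in aqueous methanol, the powder is fine, and you have 60 mL of solvent per gram for 45 minutes. With ordinary mixing, I would expect recoveries to differ by roughly ten percent or less. Such a polar compound also has little tendency to stick to a filter from 80% methanol.

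The other possibility is that something else absorbs under the peak, particularly in flowers, which contain flavonoids and pigments. To make the two totals equal, a hidden compound would have to contribute as much signal as the flower gentiopicroside itself. That is unlikely for a major, strongly absorbing constituent on a C18 gradient, where most flavonoids elute later. UV detection also avoids the ion suppression that can undermine external calibration in mass spectrometry.

You should therefore calculate about twice as much gentiopicroside per plant in the stems as in the flowers. If the stem content is c and the flower mass is m, the stems hold 6cm and the flowers 3cm. Flowers are the richer material per gram, but stems supply about two thirds of the combined amount.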